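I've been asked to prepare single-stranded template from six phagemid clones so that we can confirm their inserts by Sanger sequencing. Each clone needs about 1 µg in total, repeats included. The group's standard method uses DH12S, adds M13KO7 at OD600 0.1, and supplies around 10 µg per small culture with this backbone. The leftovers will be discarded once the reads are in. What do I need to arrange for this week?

I'll use the standard method as written, and spend my attention on getting clean template.

The infection step did make me pause. With DH12S and M13KO7, adding helper at OD600 0.05–0.1 gives several-fold less ssDNA than adding it near 0.6, and the night's growth doesn't close the gap. Diluting cells after infection can lose the product altogether. If I needed hundreds of micrograms, I would plan to infect at the final volume near 0.6. That advantage hasn't held in every lab, so I would also run small cultures at both densities before committing to big flasks.

But I need 1 µg per clone, and the method supplies ten times that. Even a fivefold improvement would only give me more to throw away. The reads would be no better, and no outcome of a comparison would change what I do.

So the job goes like this:

1. I'll pick a fresh colony of each clone and grow it with the phagemid's antibiotic in our usual culture volume.
2. At OD600 0.1, I'll add the usual dose of M13KO7 and allow the normal time for infection.
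3. I'll add kanamycin and shake the same cultures overnight.
4. In the morning, I'll spin out the cells, move the supernatants to clean tubes and spin again, to keep cellular DNA out of the template.
5. I'll precipitate the particles with PEG and salt, then extract and clean up the ssDNA as we always do.
6. I'll run a little of each on an agarose gel, measure the concentration, and make sure my primer is complementary to the packaged strand.

That takes six cultures and one overnight slot in the shaker. I'll streak the clones today and infect at 0.1 tomorrow.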